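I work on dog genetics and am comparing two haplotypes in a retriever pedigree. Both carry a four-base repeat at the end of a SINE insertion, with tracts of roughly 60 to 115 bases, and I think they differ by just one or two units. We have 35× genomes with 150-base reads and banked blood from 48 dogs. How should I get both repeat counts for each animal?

Plan on long-read amplicons for all 48 dogs, and use the genomes to establish who carries which SNP haplotype. Your longest tracts fit inside a read, but only about two reads per allele will cross them with usable flanks, and SINE sequence makes those harder to place. In a comparable human Alu repeat, short-read callers can disagree with amplicons for most people with longer alleles. That rate may not transfer to dogs, but a lost allele can look like ordinary homozygosity, so you cannot pick out which animals need retesting.

Extract DNA, place long-range PCR primers in unique sequence beyond the SINE, and measure the products on a gel. Purify them and aim for roughly 3,000 repeat-spanning nanopore reads per dog. Basecall everything with the same model, then run TRGT with one repeat definition. Look through the reads for stutter and weak long alleles, particularly where bands and calls disagree.

Basecalling offsets can be as large as the difference you seek, whatever the depth. Check dogs from both haplotypes by capillary electrophoresis before treating the counts as exact.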